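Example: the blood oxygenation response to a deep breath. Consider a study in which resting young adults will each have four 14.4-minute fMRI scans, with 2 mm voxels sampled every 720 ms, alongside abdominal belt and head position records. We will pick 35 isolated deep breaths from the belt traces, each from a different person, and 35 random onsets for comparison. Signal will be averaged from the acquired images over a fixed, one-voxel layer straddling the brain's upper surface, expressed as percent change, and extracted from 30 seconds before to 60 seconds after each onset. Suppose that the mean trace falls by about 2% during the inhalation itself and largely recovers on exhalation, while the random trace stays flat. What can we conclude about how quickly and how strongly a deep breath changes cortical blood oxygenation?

Let's draw one of these voxels. It is 2 mm across, fixed in scanner space, and contains a mixture of cortex, fluid and much darker skull. Its intensity depends strongly on exactly where the brain's edge lies. A deep breath tends to move the head, and the expanding chest also changes the magnetic field, shifting the image along the phase-encoding direction. Because we are sampling the acquired images, both displacements enter our trace.

How much movement would we need? If intensity drops across that voxel by roughly half to all of its mean value, a 2% change takes only about 0.04–0.08 mm. Deep breaths can readily move the head by several tenths of a millimetre. We sample only the upper surface, so there is no opposite edge to cancel the effect, and similar movements across people will survive averaging. The flat random trace tells us only that the change is tied to breathing, which motion is too.

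Now we sketch the timing. A deep breath lowers arterial carbon dioxide, that blood travels to the brain, and the vessels then constrict. We would expect the resulting BOLD fall to lag by several seconds, bottom out at roughly 15–20 seconds and recover over tens of seconds. Our trace falls during inhalation and recovers on exhalation, following the mechanics of the breath. Pressure-driven shifts of blood or fluid could contribute that quickly, but would not measure oxygenation either.

So we cannot infer either the speed or the size of the oxygenation response, and the 2% dip is most likely real or apparent motion at the brain's edge. We should align the head position records to the same onsets and look for opposite-signed changes at opposing edges. Then we should extract motion-corrected signal from grey matter away from the outer boundary and look for the delayed, prolonged fall.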